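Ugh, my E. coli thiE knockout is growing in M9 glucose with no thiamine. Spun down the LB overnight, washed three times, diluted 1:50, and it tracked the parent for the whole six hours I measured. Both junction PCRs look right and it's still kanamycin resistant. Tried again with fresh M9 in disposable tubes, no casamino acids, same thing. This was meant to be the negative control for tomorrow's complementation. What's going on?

Most likely the cells are living on thiamine stored during growth in LB. Washing cannot remove that pool, E. coli needs very little, and a 1:50 dilution allows only about five or six doublings. Your PCRs make a wrong construct less likely.

The possibilities, in order, are these.

1. Stored thiamine is carrying them. Dilute today's M9 culture 1:1000 into fresh M9 with and without 1 µg/mL thiamine, alongside the parent, and grow overnight. The mutant should stall only without thiamine.
2. A shared stock contains thiamine. If growth persists but at a reduced yield, remake the glucose and salts with fresh water, since fresh M9 from the same stocks would not exclude this.
3. The culture is mixed or retains a copy of thiE. If it grows fully through repeated passages, restreak on kanamycin and test single colonies with primers inside thiE. Junction PCRs can look right in either case.

For tomorrow, use the M9-grown mutant to start tonight's cultures, and pregrow the complemented and empty vector strains without thiamine too. Keep parallel cultures with a limiting amount, around 1 to 5 nM, in case the depleted ones yield too few cells. Wash, start at an OD600 of about 0.001 to 0.005, and read through to 24 hours. Include the mutant plus thiamine to show that the depleted cells are still viable.

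As a fallback, spot serial dilutions on M9 agar with and without thiamine. Score isolated colonies, because dense spots can grow on carryover.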